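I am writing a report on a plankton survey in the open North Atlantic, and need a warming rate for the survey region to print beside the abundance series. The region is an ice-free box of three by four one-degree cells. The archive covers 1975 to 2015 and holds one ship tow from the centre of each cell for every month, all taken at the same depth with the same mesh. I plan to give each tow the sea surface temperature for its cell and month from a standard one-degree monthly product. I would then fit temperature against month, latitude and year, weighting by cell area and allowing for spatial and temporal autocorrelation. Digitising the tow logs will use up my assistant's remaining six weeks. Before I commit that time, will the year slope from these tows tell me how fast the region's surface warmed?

Trends from ship surveys often mislead because the sampling drifts, with later voyages going farther south or sailing in warmer months. Your archive has every cell in every month, so neither can happen. Constant depth and mesh help the abundance series but do not enter the temperature calculation, and an ice-free box avoids the difficulties of estimating temperature near ice. Area weighting and allowance for autocorrelation are both appropriate. The slope would be a sound estimate of regional surface warming as represented by that product.

But what would the tow logs contribute to it? Each temperature comes from the gridded product, and the tow only tells you which cell and month to look up. With twelve cells, twelve months and 41 years, you would look up 5,904 values, which are exactly all the values the product holds for your box and period. You can write down that list today without opening a log. Fitting the same model to it would give the same slope and the same uncertainty, so six weeks of digitising would add no temperature information. Nor would the result be an independent confirmation from the survey, since none of these temperatures was measured by a tow.

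The remaining uncertainty belongs to the product and the period. Its values are partly interpolated, observing methods changed over those decades, and the North Atlantic varies enough between decades that a 1975 to 2015 slope should not be read as a permanent rate. Digitising would improve none of this.

So yes, the slope would answer your question, but you can have it in about a day without the tows, and I am sure of that given the complete coverage you describe. Download the twelve cells, fit your model directly, and print the rate in degrees per decade with its interval, naming the product and the years. Spend your assistant's time on the logs only if the abundance series itself still needs them, and otherwise keep those six weeks for the rest of the report.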